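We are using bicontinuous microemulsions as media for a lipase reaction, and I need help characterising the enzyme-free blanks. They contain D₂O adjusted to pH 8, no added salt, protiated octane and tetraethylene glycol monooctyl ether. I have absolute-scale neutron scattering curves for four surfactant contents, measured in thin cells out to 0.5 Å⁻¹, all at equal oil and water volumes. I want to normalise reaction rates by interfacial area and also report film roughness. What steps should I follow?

The detail that matters is your surfactant's headgroup, which is a short, uncharged ethoxylate chain. Salt-free conditions at pH 8 would be worrying with di-rhamnolipid, whose charged form can show a shoulder in place of a Porod region. More generally, bulky hydrogenous sugar heads can add tail intensity that makes roughness read low and area read high. Your film has neither sugars nor ionisable groups, so follow the standard procedure.

1. Fit each peak with the Teubner–Strey model to get the repeat distance d and correlation length ξ. Check the transmissions, since strong multiple scattering can lower the fitted ξ.

2. Establish the incoherent background, preferably with independent support from blanks of similar hydrogen content, and subtract it.

3. Fit the decay well beyond the peak to I = Kq⁻⁴exp(−q²t²). This gives the amplitude K and roughness t. Ethoxylate films typically have t around 4–5 Å.

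4. Graph q⁴exp(q²t²)I against q and verify that it is level over the fitted interval. If it drifts at the far end, revisit the subtraction first.

5. Compute Q = ∫q²I dq, extending the data towards zero with the peak model and towards high q with the tail model. Handle diffuseness in the same way for all four curves, because that choice shifts the area.

6. Calculate S/V = πφ(1−φ)K/Q, where φ, the oil fraction of the oil-plus-water volume, is 0.5. Multiply a result in Å⁻¹ by 10⁴ to express it in m² per cm³.

7. Check the arithmetic by confirming that (d/2)(S/V)/[φ(1−φ)] is near 6–7. A logarithmic plot of d against S/V should have a slope close to −1.

With clean plateaus, report S/V and t with their usual uncertainties. You can then divide each rate per unit volume by S/V, provided that adding the enzyme and substrate leaves the structure unchanged.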